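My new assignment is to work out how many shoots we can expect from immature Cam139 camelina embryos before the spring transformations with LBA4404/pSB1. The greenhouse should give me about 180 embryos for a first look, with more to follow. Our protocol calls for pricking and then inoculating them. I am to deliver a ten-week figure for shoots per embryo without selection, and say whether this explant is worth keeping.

A shoot count reflects everything done to the embryo beforehand. With this line and strain, inoculation alone adds nothing, yet pricking plus inoculation gives about five times the shoots of untreated embryos and over twice those of pricked ones. If I left out inoculation and then allowed for infection losses, I would be lowering a number that was already too small. My pilot has to include both steps.

I can make twelve dishes of fifteen: four fully treated, four only pricked, and four pricked and taken through a bacteria-free mock inoculation with matching media and handling.

1. I pre-culture for three days and, just before inoculating, prick three to five spots on each hypocotyl with a 0.3 mm needle.
2. I inoculate at OD600 0.3, with three minutes of vacuum at 450 mbar.
3. I co-cultivate in darkness for 48 hours at 21°C. This medium and the inoculation medium each contain 150 µM acetosyringone.
4. I move every group to hygromycin-free regeneration medium with 150 mg/L Timentin, stocking for about three shoots per fully treated embryo.
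5. I score shoots per starting embryo in week ten.

The wounded tissue might be reacting to the bacteria, but that is unproven. I can credit them only with what the live dishes gain over the mock, while any lead of the mock over pricking alone goes to media or handling. Differences must exceed dish scatter, and if live dishes merely match pricked ones, I assume no boost.

Transgenic yield needs the later embryos. They get two weeks at 50 mg/L hygromycin, two at 25 mg/L, and none during rooting, where it would cost nearly all the transgenics. Most survivors will be nontransgenic, so I screen each, expecting one positive per ten to twenty embryos.

My verdict on the explant will rest on the fully treated dishes, and the spring embryo order on the screened plants.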